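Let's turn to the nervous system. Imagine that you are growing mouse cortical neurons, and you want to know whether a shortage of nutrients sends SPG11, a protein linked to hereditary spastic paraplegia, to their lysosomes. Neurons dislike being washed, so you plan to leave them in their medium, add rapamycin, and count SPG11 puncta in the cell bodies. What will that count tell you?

It will tell you what rapamycin does. You cannot read starvation into it, because two treatments that lower mTORC1 activity can send a protein opposite ways. In cultured human cells such as HeLa, starvation draws the AP-5/SPG11/SPG15 complex onto lysosomes, and rapamycin or Torin1 drives it off. For neurons the matter is unsettled, so assume neither agreement nor opposition.

Take sister cultures. Keep one fed, give one 200 ng/ml rapamycin in medium, and gently wash the third three times into PBS with calcium and magnesium. Start with an hour at 37°C. Stain SPG11 and mTOR together, with LAMP1 in parallel to find the lysosomes. The mTOR channel shows whether the kinase stayed or left, but SPG11 needs its own count. Use identical unsaturated settings and one threshold, on at least twenty cells per condition in three replicates.

Only if the two treatments agree can rapamycin serve for this readout in later work. So put up with the washes, run all three cultures, and take your answer about nutrients from the starved neurons compared with the fed ones.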